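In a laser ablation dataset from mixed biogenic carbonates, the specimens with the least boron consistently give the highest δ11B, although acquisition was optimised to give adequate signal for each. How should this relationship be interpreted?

Treat it as a possible analytical artefact before reading any biology or pH into it. If getting adequate signal meant larger spots or faster pulsing on low boron specimens, their ablation may no longer have matched the standard's. That can shift mass bias relative to the standard, creating a trend with concentration even when boron intensities match perfectly.

The direction is also suspicious, since higher calcifying pH generally raises both boron uptake and δ11B. I would consider these explanations in order:

- Mismatched ablation is likeliest if δ11B follows spot area or repetition rate relative to the standard's, and the trend weakens among specimens run at identical settings. On a Neoma MS/MS with a nanosecond laser, carbonate spots wider than those on the glass can read high, which would fit. Older instruments tend to read low, so check the direction on yours. The fix is to match spot diameter and other ablation conditions for samples and standards, gaining precision through longer or repeated analyses.

- Real differences between taxa or minerals are plausible in a mixed collection, because boron content also depends on mineralogy, growth rate and dissolved carbon. Look for separate clusters, and test the relationship within each group.

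- A background or contamination error is suggested by a trend against inverse boron signal or concentration. Check washout after isotopically heavy samples, pre-ablate, and review the baseline correction. Scattered Ca normally makes low boron carbonates read light, so it would explain your pattern mainly if overcorrected.

The quickest test is to run one homogeneous carbonate of known δ11B at every setting used, in mixed order, with the bracketing standard unchanged. Any systematic difference is analytical. Then remeasure a few specimens from each end of the concentration range at one setting shared with the standard, ideally alongside a low boron reference carbonate.

If the reference reproduces the trend, you can estimate a correction for each setting and propagate its uncertainty, although rerunning is safer because pellets and shells ablate differently and may not share the same bias. If the trend survives matched conditions, confirm the extremes by solution MC-ICP-MS after boron separation, then interpret it using species-specific calibrations. Where remeasurement is impossible, compare only specimens acquired alike and avoid converting the overall trend to pH.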